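Read hastily, a rise in dendritic calcium after N-type channel block suggests that those channels admit none. They do admit it, but they also activate potassium channels that end the spike. Blocking them widens the spike and lets more calcium in elsewhere. My note from this reading is that subtraction captures everything a drug changes.

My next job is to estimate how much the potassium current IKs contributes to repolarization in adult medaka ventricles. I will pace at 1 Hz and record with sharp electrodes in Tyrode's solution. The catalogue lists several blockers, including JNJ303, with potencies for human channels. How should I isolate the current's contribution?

I would be naming a current from a drug's effect on a shared output, so any second action would enter my estimate. Action potential duration is my equivalent of the calcium signal. An extra action that delays repolarization would exaggerate IKs. Unlike the neuroscientists, though, I have no known second channel to disable.

In zebrafish, JNJ303 barely blocks the IKs channel (IC50 above 100 µM), yet 10 µM prolongs the action potential, probably off-target. For medaka that is only grounds for suspicion. I will measure the interval from 25% to 80% repolarization, then retest each candidate after 30 minutes in 10 µM E4031, which blocks the companion current IKr. A real IKs blocker should lengthen that interval and act more strongly with IKr gone. I will also voltage clamp expressed medaka Kv7.1, with and without KCNE1, before crediting IKs.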